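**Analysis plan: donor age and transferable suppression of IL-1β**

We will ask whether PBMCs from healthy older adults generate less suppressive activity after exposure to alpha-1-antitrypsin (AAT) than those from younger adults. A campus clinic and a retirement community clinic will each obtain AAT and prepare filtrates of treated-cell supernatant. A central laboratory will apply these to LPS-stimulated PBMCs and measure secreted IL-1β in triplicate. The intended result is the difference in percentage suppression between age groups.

Both clinics will use one lot of native Zemaira, exchanged into PBS and kept from oxidants. It gives roughly 25 to 50 percent suppression, whereas Prolastin, recombinant AAT, affinity-purified AAT and oxidized Zemaira give none that is detectable. Independent purchasing could therefore create an apparent age effect, even at identical protein doses. Consistency across lots is not established, so we will confirm ours before enrollment.

Cells will receive 4 mg/ml for 30 minutes in serum-free RPMI. A 3 kDa filter will then remove intact AAT, which itself lowers IL-1β. Recipient cells will receive filtrate with 1 µg/ml LPS for six hours.

For each donor, suppression will be 100 × (1 − release with AAT filtrate / release with PBS control filtrate). Suppression by AAT filtrate made without cells will require us to resolve carryover first.

Thiol content will not serve to adjust for product. Although free Cys232 is the likely source of activity, another oxidation-sensitive property could be responsible. We will compare age groups using only Zemaira, unless a replacement for both clinics first passes a pilot beside it in several donors.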